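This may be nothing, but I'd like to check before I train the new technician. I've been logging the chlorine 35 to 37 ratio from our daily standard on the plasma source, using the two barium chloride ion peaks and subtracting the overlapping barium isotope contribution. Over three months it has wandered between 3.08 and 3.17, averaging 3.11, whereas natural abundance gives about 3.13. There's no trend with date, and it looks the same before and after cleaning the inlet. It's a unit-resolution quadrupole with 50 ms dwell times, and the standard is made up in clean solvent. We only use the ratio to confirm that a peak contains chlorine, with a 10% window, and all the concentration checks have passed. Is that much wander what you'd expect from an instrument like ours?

Yes, that's normal for a unit-resolution quadrupole. Your extremes are only about 1.5% either side of the mean, and the mean is about 0.6% below natural abundance. Counting noise and small spray fluctuations between sequential 50 ms readings can easily give that much scatter, while slight mass bias or the overlap subtraction can account for the offset.

With no trend, no change after cleaning and passing concentration checks, there is nothing to fix. Your 10% window runs from roughly 2.82 to 3.44, so even your worst day uses only a small part of it. I'd keep the method as it is.

For the technician, your three months of data make a ready control chart. Draw the center line at 3.11, with limits at three standard deviations, and explain that values like 3.08 and 3.17 are ordinary. A point outside the limits calls for a repeat injection, and only a persistent shift warrants checking the blank, mass calibration and peak width.

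It is also worth showing them a standard near the quantitation limit. The ratio gets noisier there because the chlorine 37 peak runs short of counts first, so a weak sample peak can miss the window and still contain chlorine. Using background-subtracted areas over the same time interval for both ions keeps that to a minimum.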